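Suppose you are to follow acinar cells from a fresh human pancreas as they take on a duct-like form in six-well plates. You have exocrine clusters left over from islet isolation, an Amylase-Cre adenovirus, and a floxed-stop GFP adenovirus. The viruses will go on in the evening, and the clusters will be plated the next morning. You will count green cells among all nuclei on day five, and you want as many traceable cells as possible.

**1. What is the customary way to do the exposure, and what is wrong with it?**

Most people would leave the clusters with virus at 37°C. For overnight exposure followed by warm plating, that labels fewer cells than 4°C does, leaving fewer to follow.

**2. What should you do instead, and what should you expect?**

Add each adenovirus at a multiplicity of infection of 100 and refrigerate overnight at 4°C. Wash, seed straight into the plates, and grow at 37°C for five days. The return to warmth is essential, as cells left cold make almost no GFP. Expect slightly less than a third to turn green. Include a well given only the reporter, and sort out any leak before tracing.

**3. Must you know why cold works before relying on it?**

No. Cold preserves amylase transcripts and protein, which hints that it postpones silencing of the Amylase promoter. It might instead improve virus delivery, since warm clusters compact into spheres. The cause is unsettled, but both accounts lead to the same choice: expose overnight at 4°C, then plate warm.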